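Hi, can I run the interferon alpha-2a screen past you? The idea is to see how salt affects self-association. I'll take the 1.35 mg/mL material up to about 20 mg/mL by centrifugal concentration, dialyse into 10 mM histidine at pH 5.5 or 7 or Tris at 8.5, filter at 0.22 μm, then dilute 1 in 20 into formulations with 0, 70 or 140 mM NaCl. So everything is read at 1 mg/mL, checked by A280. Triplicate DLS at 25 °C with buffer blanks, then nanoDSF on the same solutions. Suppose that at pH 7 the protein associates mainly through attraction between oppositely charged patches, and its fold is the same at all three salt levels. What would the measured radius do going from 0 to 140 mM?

At pH 7, 10 mM histidine is mostly uncharged and contributes only about 1 mM ionic strength, so oppositely charged patches can attract with very little screening. Adding NaCl shortens the screening length from roughly 10 nm to about 1.1 nm at 70 mM and 0.8 nm at 140 mM. That weakens the attraction and shifts the equilibrium towards smaller species. Since the fold is unchanged, the radius will be reporting that change in association.

I did wonder whether the trip to 20 mg/mL could leave lasting aggregates, since DLS weights large particles heavily. To hide the trend, though, they would have to survive dilution and dominate the scattering. That concentration is fairly modest, filtration removes the largest particles, and oligomers held by charge attraction normally re-equilibrate on a twentyfold dilution. All three salt levels also come from the same pH 7 stock and are read at the same concentration, so a little persistent material would add a common background without creating or reversing a salt dependence. I wouldn't change the preparation.

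Expect the hydrodynamic radius to fall as salt rises, probably with most of the drop between 0 and 70 mM and a smaller step to 140 mM. It will move towards the monomer value, roughly 2 to 2.5 nm for this 19 kDa protein, though it may level off above that if some oligomer remains.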